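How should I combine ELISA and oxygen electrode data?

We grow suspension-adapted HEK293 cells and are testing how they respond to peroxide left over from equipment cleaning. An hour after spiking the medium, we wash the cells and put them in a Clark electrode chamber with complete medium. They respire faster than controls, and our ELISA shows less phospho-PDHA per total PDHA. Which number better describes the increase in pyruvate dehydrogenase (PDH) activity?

Neither does, and you probably have a decrease. Your ELISA is blind to DLAT, the complex's E2 subunit, where peroxide causes reversible oxidation of three cysteines. That can suppress PDH even after inhibitory phosphate comes off. Meanwhile, the electrode counts oxygen spent on every fuel, and stressed cells can burn more glutamine. The two readouts can therefore agree and both mislead you.

The number to report is PDH rate per milligram of mitochondrial protein, treated divided by control. Prepare the mitochondria with phosphatase inhibitors, and keep DTT and mercaptoethanol out, or you may restore the enzyme in the tube. Use the same cells per milliliter and harvest time throughout, because cultures destroy peroxide quickly.

Then rerun the electrode with and without a glutaminase inhibitor. If the rise becomes a fall, glutamine was masking a deficit. For flux in intact cells, pulse with carbon-13 glucose for five to ten minutes and take the ratio of labeled citrate to labeled pyruvate.

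Experience across labs is inconsistent, so verify this at your dose in your suspension line.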